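Sealed inside a tiny lipid bubble, a gene encodes an enzyme that supplies a nucleotide needed to copy that gene. Only working versions should multiply. Yet broken versions in neighbouring bubbles multiply too, probably because the nucleotide leaks across.

In living worms, a fluorescent antibody fragment tags receptors on a cell's surface, then accompanies them indoors. Much of the apparent surface glow probably comes from within. Each measurement invites us to credit one compartment with something acquired from another.

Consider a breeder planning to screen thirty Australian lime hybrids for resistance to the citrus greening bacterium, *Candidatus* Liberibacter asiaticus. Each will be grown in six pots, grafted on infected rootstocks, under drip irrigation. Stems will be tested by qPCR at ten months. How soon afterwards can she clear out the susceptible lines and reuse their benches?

Her timetable depends on reading one compartment while it stays connected to another. Anything that crosses and remains detectable will look home-grown. The rootstock resembles the productive bubble, and the grafted shoot its neighbour. Bacterial DNA, like the worm's tag, probably lingers after the journey, even if the bacteria die. An early clear-out could send resistant lines to the bin.

Bubbles can be made less leaky, but a graft must conduct sap, so she needs different evidence.

Stems on infected rootstocks can be positive right to the tip, occasionally as strongly as susceptible controls, although leaves stay negative and budwood passes nothing on. No line should go on that reading alone. She should ideally book two years for repeated leaf tests, with room for healthy sweet oranges that receive two pieces of tip budwood and are tested 12 and 24 months later. Last, she should cut each scion to 5 cm above the union and test regrowth after 30 days, treating susceptible controls alike. A bench comes free early when its line shows reproducible leaf infection or transmits like those controls.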